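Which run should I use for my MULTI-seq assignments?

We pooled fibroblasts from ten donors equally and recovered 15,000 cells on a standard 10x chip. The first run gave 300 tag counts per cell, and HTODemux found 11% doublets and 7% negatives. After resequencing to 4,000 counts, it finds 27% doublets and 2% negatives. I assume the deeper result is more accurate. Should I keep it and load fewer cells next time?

Your doublets more than doubled while the droplets stayed the same. That points to the caller: beyond an optimal depth, HTODemux and GMM-Demux can turn singlets into false doublets, possibly because background tags begin to look positive.

Loading predicts 0.8% per 1,000 cells, or 12% overall. Multiply by one minus the sum of squared sample shares, here 0.9, and you should see about 11%. Your first run fits.

Leave loading alone and run demux_tags or deMULTIplex2 on the deep data. Then compare against a consensus of several genotype demultiplexers. If the added doublets contain one donor each, they are errors.

The evidence for this behavior is limited, so also run both old and new callers on fixed barcodes at full depth and several fractions from 0.1% to 50%, sampling each three times.

Make sure the new calls don't fall well below 11% or leave many cells unassigned. Permissive hashedDrops and hashSolo risk the former, and default hashedDrops risks the latter. Next time, roughly 100 counts per cell should do unless staining is noisy.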